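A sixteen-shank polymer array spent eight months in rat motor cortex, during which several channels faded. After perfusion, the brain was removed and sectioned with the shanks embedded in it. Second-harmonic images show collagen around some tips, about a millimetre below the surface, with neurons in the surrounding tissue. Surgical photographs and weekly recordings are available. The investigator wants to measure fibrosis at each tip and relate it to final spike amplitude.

A hasty total of all bright pixels would count normal vessel walls as scar. The appropriate score follows from where the signal originates.

Second-harmonic imaging detects fibrillar collagen regardless of its history. Near a tip, therefore, measured collagen area = scar area + vessel wall area + displaced membrane area.

The last term matters when an array is pulled from the brain. Native pia can come away and cover the tips, and recognising it requires matching its vessels to a pre-insertion photograph. These shanks, however, were sectioned where they lay, with cortex still around their tips. No withdrawal occurred to move pia onto them, so that contribution is zero and vessel matching is unnecessary.

Rearranging leaves the usual measurement: scar area = measured collagen area − vessel wall area. Choose one radius and intensity threshold for all tips, mask the shank and vessels, and divide the remaining collagen-positive area by the unmasked tissue area. Plot this fraction against final spike amplitude. Any association describes this implant and does not by itself show that scar caused the fading.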